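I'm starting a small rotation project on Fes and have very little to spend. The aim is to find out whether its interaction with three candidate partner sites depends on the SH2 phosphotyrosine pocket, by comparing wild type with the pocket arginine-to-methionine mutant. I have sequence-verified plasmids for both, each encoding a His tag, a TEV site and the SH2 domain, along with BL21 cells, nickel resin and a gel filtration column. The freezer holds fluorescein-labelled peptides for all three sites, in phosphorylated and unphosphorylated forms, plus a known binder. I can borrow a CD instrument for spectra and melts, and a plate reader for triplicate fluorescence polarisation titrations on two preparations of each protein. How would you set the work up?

What you have suits the question well. Fluorescence polarisation needs a small labelled peptide to tumble appreciably more slowly when bound, and an SH2 domain of roughly 12 kDa is usually large enough. A mobile fluorescein could narrow the signal window, but your known binder will show whether the setup works.

Using an isolated SH2 domain also assumes that it functions without its neighbours. In Fes it packs against the kinase domain, so alone it could be less stable or bind more weakly. I doubt that will defeat a comparison of wild type and mutant, and the melts and known binder would expose a serious problem. It does mean that a candidate which fails to bind here could still interact with full-length Fes.

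The mutant could mislead you by losing binding through unfolding, but your CD measurements address that. A somewhat lower melting temperature is acceptable if the spectrum is similar and the protein is fully folded at assay temperature. Sticking to fluorescein should show up with the unphosphorylated peptides, and independent preparations guard against a bad batch. None of these risks calls for new constructs or reagents.

I would go ahead with what you have. Express both proteins side by side in BL21, purify by nickel and gel filtration into the same buffer, and run spectra and melts on the monomer fractions. The tag can stay on both. Titrate the known binder first, then all three peptide pairs, holding peptide near 10 nM and diluting protein twofold from about 100 µM, solubility permitting, in triplicate for both preparations. Fit dissociation constants where curves approach saturation and report lower limits elsewhere. A site that binds wild type preferentially when phosphorylated, and binds the folded mutant much more weakly, depends on the phosphotyrosine pocket.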